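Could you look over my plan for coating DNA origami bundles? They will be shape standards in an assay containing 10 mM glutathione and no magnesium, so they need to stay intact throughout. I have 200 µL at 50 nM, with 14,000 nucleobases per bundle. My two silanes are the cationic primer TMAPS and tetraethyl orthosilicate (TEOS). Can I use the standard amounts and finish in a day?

A coating's behavior can differ from what its ingredient ratio suggests when precursors compete at different speeds. This matters when TEOS is blended with a bulky cleavable silane such as BTDS, where even a minority of TEOS can make the shell permanent. In your reaction, TMAPS primes the DNA and TEOS builds the shell with no such competitor. You also want permanence, so go ahead with the standard recipe.

Your sample contains 10 pmol of bundles, or 140 nmol of nucleobases. Prime with a sixfold excess of TMAPS, which is 840 nmol. Add a 15-fold excess of TEOS, which is 2.1 µmol, allow six hours, and purify. This shell has no disulfides for glutathione to cut.

Experience with these coatings is mixed across labs, so verify your batch. Give one portion three hours in fresh 10 mM glutathione, wash it, and leave it in magnesium-free Tris-acetate-EDTA for at least three hours beside bare bundles. A gel or micrograph should show that only the coated bundles survive.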